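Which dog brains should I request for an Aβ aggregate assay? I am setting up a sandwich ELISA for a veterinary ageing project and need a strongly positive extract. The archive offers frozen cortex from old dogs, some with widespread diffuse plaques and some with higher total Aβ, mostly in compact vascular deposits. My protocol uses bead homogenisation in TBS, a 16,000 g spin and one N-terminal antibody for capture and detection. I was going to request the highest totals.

The accepted answer recommends requesting a little of both, with the diffuse cases as your first bet. Total Aβ counts compact deposits that you will mostly discard in the pellet. Loose plaques probably disperse under the beads into pieces that stay suspended at 16,000 g. Tissue with less Aβ and fewer small oligomers can therefore give more signal. At 100,000 g those pieces sediment, and your best source could become your worst.

This reasoning rests on limited mouse evidence, so check it in dogs. Homogenise every sample identically, divide each 16,000 g supernatant, and ultracentrifuge one portion at 100,000 g. Run dilution series of both with your own antibody, since antibodies differ in what they recognise. Calculate 1 − C100/C16 from the two concentrations to see what share sediments.

For your protocol, pick the tissue with the greatest 16,000 g supernatant volume multiplied by the dilution factor that reaches your target signal. If most of its signal is sedimentable, handle it as a suspension, and don't describe it as rich in oligomers.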